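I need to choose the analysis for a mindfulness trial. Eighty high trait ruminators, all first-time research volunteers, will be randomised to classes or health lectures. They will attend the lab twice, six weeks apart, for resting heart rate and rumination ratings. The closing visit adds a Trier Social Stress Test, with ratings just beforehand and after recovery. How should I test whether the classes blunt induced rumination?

Two visits with the same scale make me wonder whether I am counting on a response that wears off with exposure. A drug that neutralises acidic cell compartments can slash virus yield when newly added, yet barely affect it when present throughout, possibly because cells compensate. Likewise, a second Trier test can produce almost no reliable rumination increases over early rest, although hearts still race.

But that requires an earlier encounter with the stressor, and our opening visit contains only resting measurements. These are parallel groups, each stressed once, which is the preferred design for this question.

I will use the standard analysis, comparing post-stress rumination between arms with adjustment for the intake score, and showing each arm's rise across the closing visit. I can base the power calculation on an ordinary first response.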